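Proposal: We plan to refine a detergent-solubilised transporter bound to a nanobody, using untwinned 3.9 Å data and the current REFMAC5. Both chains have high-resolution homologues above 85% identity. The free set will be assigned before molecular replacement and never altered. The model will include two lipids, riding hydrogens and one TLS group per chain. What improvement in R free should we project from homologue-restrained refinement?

Review: One might fear a contaminated R free, but reserving the test reflections from the outset takes care of that.

I would look instead at what has been included without justification because it consumes no degrees of freedom. Choices like that seldom get a control, yet they influence the optimisation, and any harm is silently subtracted from the benefit of everything else.

For single chains at worse than 3 Å, homologue-guided refinement lowers R free by roughly two to three percentage points, or less if the model is already good. Riding hydrogens usually give back about half a point, for no established reason. That knowledge comes from an older REFMAC5, so for this two-chain complex it is grounds for suspicion only. You may fall short and blame the homologues.

Project two to three points tentatively, and adopt the procedure to which that figure belongs. Set MAKE HYDROGEN NO and retain automatic X-ray weighting. Apply the homologue restraints for 40 cycles, then remove them and run 20 jelly-body cycles at sigma 0.01. Add one otherwise identical refinement with hydrogens, which should reveal whether the penalty applies to your complex and version.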